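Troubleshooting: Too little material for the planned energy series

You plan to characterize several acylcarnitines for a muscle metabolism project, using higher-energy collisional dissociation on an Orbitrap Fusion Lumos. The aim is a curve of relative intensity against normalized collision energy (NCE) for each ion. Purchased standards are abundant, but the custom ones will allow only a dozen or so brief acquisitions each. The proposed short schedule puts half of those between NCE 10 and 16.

Find out whether the low settings give different spectra before committing material to them. For lipid mediators on a Q Exactive HF, ion proportions often stay almost constant below about NCE 18. Whether acylcarnitines on a Lumos do the same is unsettled. If they do, half your schedule would be near duplicates, and if they do not, skipping it would lose real changes.

1. Sweep each abundant standard from 10 to 60 in steps of one, collecting about 16 scans per step.

2. Infuse each custom standard for about 15 scans each at 10, 14, 18, 20 and 24.

3. Extract ions within 5 ppm and express each as a fraction of its scan's summed intensity.

4. Compare the settings. Differences beyond scatter among 10, 14 and 18 mean the low points should stay. Agreement among all five means you should look higher for the onset of change.

5. If change begins around 18 to 24, first try one setting in the flat region and close spacing above it. For an onset at 18, add 22, 27, 32 and 40 to the points already collected. Go on toward 60 if a fragment is still growing.

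6. As a starting model, borrow the curve that works on the Q Exactive HF: I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)). E is NCE, s sets height, δ shifts the curve, and μ and σ set position and width. Supply more than four energies, counting any flat region once.

7. Run bounded least squares from a grid of starting values, keeping σ and E+δ positive. Choose the fit with the lowest Akaike information criterion.

8. Plot residuals against NCE and inspect both ends. If the bottom fits poorly, try leaving out the flat points and see whether the remaining residuals shrink.

9. For any compound with a flat region, tabulate the observed intensities there and reserve the model for energies above it.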